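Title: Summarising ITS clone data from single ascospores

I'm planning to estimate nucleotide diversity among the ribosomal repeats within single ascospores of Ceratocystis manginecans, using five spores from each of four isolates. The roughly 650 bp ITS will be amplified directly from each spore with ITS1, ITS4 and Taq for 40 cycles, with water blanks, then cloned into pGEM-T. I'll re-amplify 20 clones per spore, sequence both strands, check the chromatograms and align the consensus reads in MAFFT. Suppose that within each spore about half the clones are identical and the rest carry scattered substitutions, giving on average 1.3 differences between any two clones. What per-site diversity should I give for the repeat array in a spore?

The arithmetic gives me 1.3 divided by 650, or 0.002 per site, but I want to follow one ITS molecule to see whether it still carries the spore's sequence when I read it.

It leaves the spore as one of perhaps a hundred repeats. Every few minutes it is melted and copied by an enzyme that cannot proofread, and each mistake passes to its descendants. From so little template, I'd expect roughly 25 to 30 effective doublings before the reaction plateaus. Then one descendant enters a plasmid and founds a colony, making its mistakes the sequence of the whole clone. Both strands will agree, the chromatograms will be clean and the water blanks will show nothing. Re-amplifying the clone worries me much less, because new errors there are diluted in the consensus.

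How large would the error need to be? An average of 1.3 pairwise differences means about 0.65 changes per clone. Taking a rough Taq rate of 2 to 10 errors per 100,000 bases per doubling, 650 bases and 25 doublings give about 0.3 to 1.6 errors per clone. That covers the whole signal. Randomly scattered errors averaging 0.65 would also leave about 52% of clones untouched, just as described. Real repeat variants are possible, but I'd expect abundant ones to recur as the same haplotypes in independent reactions and related spores.

I therefore wouldn't give 0.002 as the diversity of the array. It describes the clones and is most likely largely polymerase error, with true diversity unresolved and possibly near zero. I'd repeat with a proofreading enzyme and fewer cycles, splitting each spore's lysate between independent reactions. I'd also take a single-sequence plasmid, diluted to a similar copy number, through the entire procedure to measure the error floor, and count only variants confirmed independently.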